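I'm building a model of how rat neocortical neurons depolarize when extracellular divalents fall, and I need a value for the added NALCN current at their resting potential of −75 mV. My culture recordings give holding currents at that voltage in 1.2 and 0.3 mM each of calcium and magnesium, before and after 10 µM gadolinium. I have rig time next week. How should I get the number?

Use that time to record at more negative voltages. Lowering divalents can also recruit an outward current that gadolinium blocks, so your subtraction at rest may hide much of NALCN.

1. In 1 µM TTX, hold at −70 mV and apply 50 ms steps from −100 to −50 mV in 10 mV increments. Leave leak subtraction off and average the final 5 ms.
2. For each cell, compute D(V) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)].
3. Check for contamination, which isn't established across preparations. Reversal far below 0 mV indicates it, whereas a straight line heading to zero near 0 mV supports your existing measurement.
4. If it is present, confirm that D(V)/V levels off near −100 mV, then scale by driving force: 0.75 × D(−100). Without a plateau, try more negative steps and call the value unresolved.

Run your model with both the scaled and measured values, treating neither as a ceiling. Expressed NALCN can lose conductance on hyperpolarization, potentially leaving the scaled value two- to threefold low, so watch for inward current decaying during steps. Other gadolinium-sensitive currents could instead inflate it, which knockdown would test.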